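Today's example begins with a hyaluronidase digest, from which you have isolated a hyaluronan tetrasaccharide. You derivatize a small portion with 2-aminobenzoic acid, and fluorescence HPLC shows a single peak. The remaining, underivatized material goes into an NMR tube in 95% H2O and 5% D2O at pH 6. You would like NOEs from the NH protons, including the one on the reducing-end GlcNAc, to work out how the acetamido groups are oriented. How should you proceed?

Stay at pH 6, check the amide signals in a 1D spectrum, and record your usual NOESY. Screening up to pH 10, with 9.4 as the favorite, makes sense when a sugar carries the aminobenzoate label and you need its aniline NH alongside the opened ring's amide. That aniline proton exchanges quickly at lower pH. But your labeled portion went to the HPLC. The molecule in the magnet has no aniline, and its amides are readily observed where they are. Adding base would speed their exchange and could epimerize or degrade the free reducing end.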